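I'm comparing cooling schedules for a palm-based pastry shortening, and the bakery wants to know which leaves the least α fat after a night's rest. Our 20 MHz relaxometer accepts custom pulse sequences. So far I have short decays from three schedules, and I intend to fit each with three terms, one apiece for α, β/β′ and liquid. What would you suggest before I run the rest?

Three terms could rank your schedules on fictitious α, since leftover β/β′ signal leaks into the Gaussian. Append an echo train (CPMG) to a 100 µs FID and fit distributions with non-negative amplitudes. Keep α's exp[−½(t/T)²] within 11–13 µs. Count 17–45 µs exponentials as β/β′, alongside sincs at 0.145–0.190 rad/µs with fixed, calibrated Gaussian damping. Assign exponentials of 50 µs–2 ms to semisolid and 2 ms–1.2 s to liquid, then normalise the class totals. These limits were developed for cocoa butter, so verify your ranking with diffraction.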